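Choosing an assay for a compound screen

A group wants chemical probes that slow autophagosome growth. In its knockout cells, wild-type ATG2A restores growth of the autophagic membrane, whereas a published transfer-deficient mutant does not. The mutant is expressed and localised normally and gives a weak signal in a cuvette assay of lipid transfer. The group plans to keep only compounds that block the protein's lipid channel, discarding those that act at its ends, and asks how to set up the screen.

Establish whether the mutant can still tether membranes before narrowing the screen. The plan assumes that lost transfer explains the failed rescue. If the mutation also weakens tethering, the group might discard useful compounds on the strength of an unproven mechanism. Correct localisation may require binding to only one membrane, and the cuvette signal falls when either tethering or transport is impaired.

Begin by seeking tethering data for the same substitutions under comparable conditions. Defects have been reported for several ATG2A transfer mutants, but only in one short, unquantified in vitro observation. Their importance in cells is unknown, and transfer may well be essential.

Where data are lacking, immobilise membranes on beads and measure their capture of fluorescent liposomes with each purified protein. Use a dilution series extending below saturation, where a weak tether becomes apparent. A protein-free sample reveals any unaided binding by native vesicles.

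Then measure transfer with lipid composition, vesicle diameter and partners held constant. WIPI4 and membrane-anchored LC3B each enhance both activities. Donors typically contain 2% each of NBD and rhodamine lipids, and NBD emission is expressed as a fraction of its value in detergent.

On beads, brightness also depends on how much donor is attached. Compute R = (NBD signal − bleed-through) / rhodamine signal and divide by the protein-free R. A quotient above one indicates dequenching beyond binding. An assay of lipid left after washing requires both proof that the tether is removed and confirmation by dequenching.

Preserved tethering, together with lost transfer and rescue, supports a screen focused on the channel. With tethering impaired or untested, the data show only that the residues matter beyond targeting, however reproducible they are. The group should then retain both classes of compound and describe the transfer requirement as a hypothesis. ATG2A itself remains a justified target either way.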